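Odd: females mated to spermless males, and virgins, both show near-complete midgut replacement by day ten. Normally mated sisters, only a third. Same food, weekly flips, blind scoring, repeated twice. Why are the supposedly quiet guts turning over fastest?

Your two fast groups share a lack of larvae, and I suspect that matters more here than mating. A week is long enough for a microbial film to grow in such vials even on preserved food, probably because no larvae churn and graze it. Eating that film can damage the gut and drive replacement, which could easily swamp the usual increase in proliferation after mating. Unstressed guts take roughly four weeks to renew completely.

There are three explanations to consider, in this order:

- Microbial overgrowth is much the likeliest. Look for slime on week-old food and plate dilutions of surface-sterilised, homogenised flies on MRS and mannitol agar. Higher counts in both larva-free groups would support it, and frequent flips should fix it.
- The readout could be misleading. Mating enlarges the gut, and labelled fractions reflect both cell addition and loss. Count absolute numbers of old and new enterocytes in the same region, and check uninduced flies for leaky labelling.
- Sustained sex peptide signalling could be involved, since it requires stored sperm and both fast groups lack it. However, sex peptide normally promotes gut growth, so this predicts the opposite result.

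To separate them, run all three groups with daily and weekly flips, using at least three vials each at equal adult density. Add weekly flipped virgins given about 50 dechorionated embryos with each fresh vial. Score replacement at day ten, keeping the vials separate. Take some guts on day six or seven, before the weekly flip, for phospho-histone H3 staining and qPCR for Diptericin and upd3, because fresh food may let those signals subside while the lineage label persists.

If daily flips and added larvae both quieten the virgins, the vial environment is your answer, and you can flip every one to two days from then on, checking the surface each time. If slime still forms, try doubling Nipagin (methylparaben) for all three groups, for example from 1.5 to 3 g/L. That is a starting dose and can alter the microbiota, so check that the food stays clean and that survival and egg laying remain normal.

If the gap persists on clean food and the cell counts hold up, repeat on antibiotics or with axenic flies, then test females mated to sex peptide null males, which still produce larvae.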